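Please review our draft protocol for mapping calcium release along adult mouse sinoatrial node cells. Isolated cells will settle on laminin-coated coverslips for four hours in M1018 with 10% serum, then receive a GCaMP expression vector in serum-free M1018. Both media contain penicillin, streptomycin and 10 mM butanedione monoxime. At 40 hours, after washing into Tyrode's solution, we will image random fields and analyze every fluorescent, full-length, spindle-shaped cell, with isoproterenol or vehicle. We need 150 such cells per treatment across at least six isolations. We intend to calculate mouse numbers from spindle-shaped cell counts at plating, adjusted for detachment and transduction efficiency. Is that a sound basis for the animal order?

The quantity that sets the animal order is the number of fluorescent, full-length, spindle-shaped cells per mouse at 40 hours. Plating counts corrected for detachment and transduction predict this only if cells that remain attached also keep their shape.

That assumption is reasonable for adult ventricular myocytes, for which laminin attachment followed by serum-free culture in butanedione monoxime is well established. Many survivors remain rod-shaped for a day or two, while dying cells tend to round up and wash away. Sinoatrial cells are thin, have sparse myofibrils and fire spontaneously, so the same conditions need not preserve them. They can shorten, round up or spread while remaining alive, attached and able to express GCaMP. Such cells would pass both corrections yet be useless for mapping release along the cell. Blebbistatin may preserve their shape considerably better than butanedione monoxime, although findings vary between laboratories and this recollection requires confirmation.

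Other concerns matter less. Serum encourages dedifferentiation, but exposure lasts only four hours. Butanedione monoxime disturbs calcium handling, but its acute effects largely reverse on washing, and both treatment groups share the exposure. Random fields limit selection bias, although they cannot restore cells that have lost their shape.

The missing factor could be large. If, for illustration, only one attached, transduced cell in five stayed spindle-shaped, an order intended to yield 300 cells would yield 60. Buying five times as many mice would recover the count, but would leave a map drawn from a possibly atypical minority.

The proposed calculation therefore carries a substantial risk of overestimating usable yield, and the main order should wait. One or two pilot isolations should be split between butanedione monoxime and blebbistatin and taken through the full protocol, including thorough washout, since blebbistatin is fluorescent and phototoxic under blue light. The order should then rest on the number of cells per mouse meeting every inclusion criterion at 40 hours in the better medium.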